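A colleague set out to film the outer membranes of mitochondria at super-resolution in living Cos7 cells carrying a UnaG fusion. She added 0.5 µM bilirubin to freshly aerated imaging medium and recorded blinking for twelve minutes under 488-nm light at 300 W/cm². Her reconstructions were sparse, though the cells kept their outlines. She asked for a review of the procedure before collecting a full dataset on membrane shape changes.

The aerated medium is the main thing to change. UnaG does switch off through photo-oxidation, but it continues blinking with an oxygen scavenger as long as fresh bilirubin is available. At her intensity, the off-rate is about 0.10 × 300 = 30 per second in air, against 0.02 × 300 = 6 with scavenger. Longer events deliver more photons, so fewer escape detection. Intact outlines also offer little reassurance, because cells frozen by light can look normal.

She should prepare phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES at pH 8, which absorbs the acid formed during scavenging. Immediately before recording, she should add 560 µg/mL glucose oxidase, 400 µg/mL catalase and her bilirubin, using a generous volume. If spots overlap, she should reduce bilirubin first.

This mixture also protects Cos7 cells, which can live for hours after exposures like hers. Survival does not establish normal mitochondrial behavior, however, and oxygen-dependent questions may be unsuitable. She should verify the photon gain, return the cells to growth medium, and follow movement and viability beside unilluminated controls.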